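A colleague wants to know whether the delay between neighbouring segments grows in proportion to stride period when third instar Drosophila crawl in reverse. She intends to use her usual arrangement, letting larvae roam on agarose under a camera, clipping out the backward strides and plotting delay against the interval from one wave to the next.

The weak point is the period, which can only be measured when one wave follows another. Roaming larvae spend under 1% of their time reversing, usually for just one or two waves. Most clips would therefore give her a single interval or none.

She should knot one filament of dental floss around the thorax and leave it there. This produces backward runs, said to last 3–10 waves. A knot that dents the body without cutting is a reasonable first setting. To check it in her stock, she can film about ten larvae for 2 min each before, with and after the tie, looking for at least three waves in a row and normal crawling afterwards.

For the measurements, she should allow 30 s in an inverted dish of 0.8% agarose, film for 1–2 min at 30 frames per second and track the spacing of denticle bands A1–A8. Multitaper coherence with A7 at the dominant frequency gives each segment's phase. Delay between neighbours equals their phase difference, in cycles, multiplied by the period.

I recommend adding the tie and presenting the plot as induced backward crawling.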